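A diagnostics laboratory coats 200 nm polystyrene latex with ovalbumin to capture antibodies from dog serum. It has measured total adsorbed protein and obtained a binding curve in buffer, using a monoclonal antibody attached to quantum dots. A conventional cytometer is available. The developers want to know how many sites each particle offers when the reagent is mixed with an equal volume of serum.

Quoting the buffer count could overstate the available sites ten- to twentyfold. To see why, consider what produces an event.

One particle scatters too weakly for reliable detection. At concentration C, an illuminated volume V holds n = CV particles, so 10¹¹/mL in 2 pL gives 200. Start there and raise C until side scatter leaves the blank, setting thresholds with probe-only medium.

Background-subtracted fluorescence is then approximately F = n·N·a·θ·q. Here N is epitopes present per particle, a is their accessible fraction, θ is probe occupancy and q is detected brightness per dot. Each step isolates a factor.

1. Fix n by keeping particle concentration and flow constant, and leave detector settings alone.
2. Account for θ by titrating probe in buffer and 50% serum, agitating for one hour at 37 °C and reading unwashed. Use serum verified free of ovalbumin and antibodies against it. Fit F = Fmax·cʰ/(Kʰ + cʰ), with probe concentration c, half-saturation K and Hill slope h. The plateau equals n·N·a·q.
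3. Test N by exposing latex to serum, washing and labelling in buffer. Recovery shows retention, while failure calls for a gel to seek exchange or further adsorption.
4. Test q by labelling first, washing and reading in serum. Undiminished fluorescence excludes optical effects.
5. Convert to counts by measuring washed, labelled latex with both cytometry and fluorimetry against same-batch dots, assuming about one antibody each.

With n, N and q unchanged, the plateau ratio reflects accessibility. Expect roughly 5–20% of buffer fluorescence, or 5–10% after calibration to counts, so ensure a twentyfold drop stays measurable.

Screening by loosely bound proteins is the inferred cause. These ranges rest on few targets, so use this reagent's own serum result, treating it as an approximate population average.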